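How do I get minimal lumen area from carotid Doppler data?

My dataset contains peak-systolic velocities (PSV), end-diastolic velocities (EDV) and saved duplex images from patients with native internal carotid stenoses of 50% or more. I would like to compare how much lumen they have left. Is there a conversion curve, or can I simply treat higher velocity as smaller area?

Best answer: You need one more column, total lesion length. You might expect a long narrowing to slow the blood, but once lesions reach around 7 mm, longer ones tend to be faster for the same opening. A single velocity curve makes them seem tighter than they are.

Measure the full narrowing in diastole, wherever it appears longest. Have a colleague repeat this, since duplex length is an unvalidated stand-in for angiographic length.

Using your highest velocities in m/s and length L in mm, work out A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63), in mm². Revisit cases where they diverge. Neither works near or below its velocity offset. Throw out areas bigger than the normal distal lumen, and mark lesions under 7 mm.

Don't extend this to heavy calcification, near-occlusion or bilateral stenoses of 50% or more, or base treatment on these rough numbers alone. Labs disagree about the effect, so get reference areas for some patients and see whether including length really improves your predictions.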